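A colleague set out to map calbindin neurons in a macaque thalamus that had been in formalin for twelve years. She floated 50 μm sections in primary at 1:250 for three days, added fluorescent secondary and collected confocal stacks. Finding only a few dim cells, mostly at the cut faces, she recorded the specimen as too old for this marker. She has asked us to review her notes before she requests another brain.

The usual approach judges an antibody after one incubation, but that cannot separate a lost epitope from one the antibody has yet to reach. In heavily cross-linked tissue, the primary may diffuse slowly or become depleted. She should replenish it before giving up on this specimen.

Have her expose new sections in phosphate-buffered saline to ultraviolet light for 18–24 hours to lower autofluorescence. She should permeabilize for 30 minutes in 0.3% Triton X-100, then add 2% horse serum and block for two hours. The important change comes next. After 72 hours of shaking in primary at 4 °C, she should swap in a newly made 1:250 solution for another 72 hours, then wash and apply secondary for two hours. No retrieval or clearing is involved. Sections of 100 μm would take three primary and two secondary rounds.

Support is largely qualitative and comes from human brain, so she should try one, two and three rounds on neighboring macaque sections, with no-primary controls, and keep the fewest that label evenly. If three fail, she should try another calbindin antibody.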